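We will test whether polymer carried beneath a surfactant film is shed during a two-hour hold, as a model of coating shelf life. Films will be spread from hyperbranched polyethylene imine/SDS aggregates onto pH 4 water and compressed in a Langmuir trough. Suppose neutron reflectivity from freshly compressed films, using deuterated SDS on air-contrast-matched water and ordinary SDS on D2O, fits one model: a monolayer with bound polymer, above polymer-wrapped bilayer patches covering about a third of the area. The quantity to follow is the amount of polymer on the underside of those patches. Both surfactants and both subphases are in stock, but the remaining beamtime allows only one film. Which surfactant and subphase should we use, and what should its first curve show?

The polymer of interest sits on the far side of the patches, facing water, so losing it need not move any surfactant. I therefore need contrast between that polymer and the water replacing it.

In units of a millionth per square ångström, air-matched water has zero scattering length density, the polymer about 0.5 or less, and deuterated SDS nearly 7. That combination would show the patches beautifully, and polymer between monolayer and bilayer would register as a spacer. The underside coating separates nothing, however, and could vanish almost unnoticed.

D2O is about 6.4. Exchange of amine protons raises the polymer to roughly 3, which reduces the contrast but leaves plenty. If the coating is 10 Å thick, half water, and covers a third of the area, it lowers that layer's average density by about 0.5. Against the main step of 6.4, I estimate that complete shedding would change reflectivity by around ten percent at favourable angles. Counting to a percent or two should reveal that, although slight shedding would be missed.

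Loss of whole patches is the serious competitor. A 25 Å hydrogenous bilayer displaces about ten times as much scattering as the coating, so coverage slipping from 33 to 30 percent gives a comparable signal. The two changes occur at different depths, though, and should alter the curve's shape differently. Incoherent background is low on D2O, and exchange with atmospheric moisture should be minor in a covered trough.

Why not remove that competing bilayer signal by putting deuterated SDS on D2O? Optically it would be cleaner, but the one-third coverage belongs to two other isotopic combinations. I would be staking the only film on a structure that has not been shown to form under those conditions.

That caution is as far as deduction takes me. It is suggested by the few measurements available, and cannot be calculated from the facts here, that extended structures can be sensitive to isotopes even when the monolayer is not. With both surfactant and water deuterated, the patches and their coating can fall below detection. Comparing the compositions by ellipsometry could expose such a difference, but we already have a combination that shows both patches and polymer.

I would use ordinary SDS on D2O at matching acidity. The first curve should show total reflection below about 0.018 inverse ångströms, followed by the broad depression and shoulder of a monolayer with wrapped patches beneath a third of it. I would check it against the existing model before the hold and let coverage vary in later fits. I am confident of having a coating to follow, and less confident of resolving partial shedding.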